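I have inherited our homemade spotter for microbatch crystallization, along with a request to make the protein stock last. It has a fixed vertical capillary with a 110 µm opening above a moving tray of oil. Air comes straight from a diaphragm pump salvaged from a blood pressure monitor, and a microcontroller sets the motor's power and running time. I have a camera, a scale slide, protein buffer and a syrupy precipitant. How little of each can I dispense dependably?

The feature that matters is that the motor starts afresh for every spot. That makes this a pulsed pump injector in a different frame, so I should begin at maximum pressure and 10 ms.

My instinct was to use a soft, long push. But the meniscus holds until pressure exceeds 2γ/R, with γ the interfacial tension and R its radius. A weakly driven motor presumably creeps up to that point, firing only sometimes until I allow enough time for a big drop. That could cost me twice the protein per spot. Nor will I add a restrictor on the strength of a Poiseuille calculation, since the tip probably never reaches steady pressure during such a short pulse.

I will work through it in this order.

1. I will fire replicate buffer drops into oil at full pressure and 10 ms, photograph them with the scale, and turn diameters into volumes using V = πd³/6.
2. Holding pressure fixed, I will remove 1–2 ms at a time until I get blanks or a sharp rise in scatter, then return to the shortest dependable pulse.
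3. I will also try longer pulses, since stability may end within a few tens of milliseconds.
4. Within the stable window, I will fit V = a + bt, where t is duration, leaving the intercept free.
5. I will reduce pressure only if the liquid jets or I want easier timing for bigger spots, and recalibrate if I do.
6. I will repeat the sweep for the actual protein solution and the precipitant, then verify each final setting with new drops. The viscous liquid will probably need full pressure and still have a larger minimum.

A few tens of nanoliters seems plausible for buffer. The supporting evidence is narrow and the mechanism is inferred, so I will promise no figure until I have measured this pump.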